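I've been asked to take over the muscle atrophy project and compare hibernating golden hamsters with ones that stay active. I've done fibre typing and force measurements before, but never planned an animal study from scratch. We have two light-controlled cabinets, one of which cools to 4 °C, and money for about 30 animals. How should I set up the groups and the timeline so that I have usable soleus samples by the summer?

I'd put 22 hamsters in the cold cabinet and eight in the other at 21 °C. Not all will hibernate, so expect roughly 12 to 16 hibernators, with the rest providing cold-exposed active controls. Use males about three months old, randomised by weight, and check that the cabinets fit that many single cages.

Allow seven months after ethical approval, so start by November for June samples. After two weeks of settling, give both groups eight hours of light daily at 21 °C for eight weeks. Then cool one cabinet to 4 °C over a week, providing ample bedding, food and water, but no wheels. Most hibernators start within four to twelve weeks. If time is short, cut the warm phase to four weeks, accepting less predictable onset. Rationing food after cold acclimation can bring hibernation on much sooner, but avoid it here, because underfeeding itself wastes muscle and would confound your comparison.

Track bouts with a motion sensor over each cage, or put sawdust on torpid animals' backs and see whether it stays overnight. Sample each after six weeks of hibernation, always at the same stage, such as day two of a bout, alongside a time-matched control.

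Use one soleus for force measurements at a fixed bath temperature, and freeze the other at resting length in nitrogen-cooled isopentane. Record absolute muscle mass, fibre area and tibia length, because weight loss distorts ratios to body mass. Practise on surplus hamsters first, as the soleus is tiny.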